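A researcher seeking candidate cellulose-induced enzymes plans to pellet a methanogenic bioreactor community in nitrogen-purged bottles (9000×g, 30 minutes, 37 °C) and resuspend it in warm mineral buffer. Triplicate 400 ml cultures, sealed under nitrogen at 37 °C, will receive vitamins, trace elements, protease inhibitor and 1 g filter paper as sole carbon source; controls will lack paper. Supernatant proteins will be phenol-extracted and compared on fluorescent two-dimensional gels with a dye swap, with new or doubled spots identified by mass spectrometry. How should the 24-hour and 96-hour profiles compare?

Consider what one of your cellulose degraders goes through. It spends half an hour being packed into a warm pellet, loses its dissolved food and old extracellular enzymes, and is resuspended in mineral buffer. Even with paper present, it is initially hungry. It must attach to a fibre, release some cellodextrins, increase enzyme production and grow, which in an anaerobic community usually takes days. At 24 hours, its life is still much like that of a control cell.

It might meet a little oxygen during transfer, but purged bottles limit the dose and a dense, reduced community scavenges traces. Both treatments also receive the same handling. To mimic induction, that brief exposure would have to produce a twofold extracellular difference specifically with paper, days later. That is unlikely, and an oxidase annotation alone would not demonstrate it.

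By 96 hours, the cell on paper should be feeding and supplying its neighbours, while the control cell has starved for four days. Growth and lysis will therefore both contribute spots. This matters for claiming specific regulation, but much less for finding candidates, since mass spectrometry will help separate glycoside hydrolases from leaked housekeeping proteins. A newly made cellulase may also stay on the cell or bind the paper. That could substantially shorten your list, although retention would have to be nearly complete across many proteins to erase the difference.

I would expect similar profiles with and without paper at 24 hours, then clear divergence at 96 hours, with more new or doubled spots in the paper cultures. Some should be cellulases or related carbohydrate-active enzymes, alongside many binding, surface and intracellular proteins. Compare each time with its own control, and note whether the paper is visibly breaking down, since slow colonization would delay the change. Keep the residual paper for elution too, because an enzyme missing from the supernatant may still have been induced.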